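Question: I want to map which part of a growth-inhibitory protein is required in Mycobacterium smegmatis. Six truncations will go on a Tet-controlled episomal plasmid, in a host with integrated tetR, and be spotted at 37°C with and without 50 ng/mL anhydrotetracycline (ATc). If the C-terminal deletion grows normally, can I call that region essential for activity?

Best answer: You would be judging possibly weakened proteins under conditions that suit the intact one, and anything below threshold looks dead. Similarly, a drug dose that lets detergent release one cytosolic protein from malaria parasites can leave another behind, for unknown reasons, so that it seems confined to an organelle.

Your truncation might simply need more protein than induction supplies, making a helpful region look essential. ATc does not always relieve TetR repression fully, and adding more may not help.

Electroporate equal amounts of every construct into cells lacking TetR, including full-length and empty-vector controls. Confirm normal yields in uninduced TetR cells. Inhibitors typically lose a thousandfold or more in colonies, whereas tenfold is unconvincing. If your deletion repeatedly gives under about 1% of the empty-vector yield, report it as still inhibitory.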